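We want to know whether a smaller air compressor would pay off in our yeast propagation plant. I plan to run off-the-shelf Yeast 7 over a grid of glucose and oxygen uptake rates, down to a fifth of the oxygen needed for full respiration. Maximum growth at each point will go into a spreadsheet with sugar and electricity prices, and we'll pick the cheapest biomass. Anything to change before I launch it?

You are searching a model for places where it achieves a lot with little of a costly input. Those are also the places where a spurious shortcut helps most. The growth solver will use one if it can, and your cost ranking will then favour the very points that it has distorted.

Air is the input you're economizing on, and Yeast 7 promises too much growth when glucose uptake is high relative to oxygen. An internal loop is responsible, probably by supplying energy that would otherwise take respiration. You could end up buying a compressor too small for your production target.

Specifying both uptakes doesn't stop this. Set the bounds of r_1117, the unsupported mitochondrial aspartate transporter in that loop, to (0, 0) across the grid. Compare with the original model, and expect the main drop in the high-sugar, low-air corner. Then check a few points against real cultures, including some in that corner. If only those remain too optimistic, fix growth at its optimum, minimize summed absolute flux and investigate cycles running far faster than sugar uptake before you alter ATP maintenance.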